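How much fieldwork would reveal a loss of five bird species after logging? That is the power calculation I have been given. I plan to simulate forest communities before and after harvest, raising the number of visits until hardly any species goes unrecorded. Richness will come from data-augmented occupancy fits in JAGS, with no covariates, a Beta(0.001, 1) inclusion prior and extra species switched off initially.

My most thorough designs will give the worst richness R-hat values, so blaming sparse data would mislead me, and extra iterations are no sure fix. Stuck intervals could distort my power curve.

Wherever R-hat persists above 1.1, I need another chain, started with the extra species switched on and burned in equally, plus a richness table per chain. I'll use the fit, quoting R-hat, only if all chains settle around the recorded count with fleeting departures and the community occupancy and detection parameters converge too. Chains lodged at different totals won't count as detecting loss. I'll report them as unresolved beside each power estimate.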